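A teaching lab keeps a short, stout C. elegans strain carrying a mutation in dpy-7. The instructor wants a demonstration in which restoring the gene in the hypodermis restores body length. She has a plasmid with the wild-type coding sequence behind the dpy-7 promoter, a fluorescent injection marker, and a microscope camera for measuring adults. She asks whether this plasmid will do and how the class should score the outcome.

A transgene lengthens a mutant when it supplies enough product in the right cells at the right time. A promoter must therefore be judged against the protein it drives.

Collagen promoters pulse with the molts. When they drive a Smad, they can give no length rescue despite being active in the hypodermis, possibly because the signaling protein runs short between pulses. That explanation is untested and labs report mixed outcomes, but for a Smad one would start with elt-3 and check any failed construct alongside pharyngeal expression.

Here the missing product, DPY-7, is itself a cuticle collagen. Its own promoter supplies it on its normal schedule, so the plasmid is suitable as it stands.

The scoring follows from how arrays are inherited. Only some offspring receive one, which makes their unmarked siblings a matched baseline. Establish several lines from fluorescent larvae, synchronize the progeny, and measure both classes once all are laying eggs. Dividing the difference by the baseline gives percentage gain = 100 × (transgenic mean / sibling mean − 1). Confirm a gain before class, and read it as ordinary rescue.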